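A pellet at the bottom of the tube can betray a failed sugar analysis. Certain coarse cellulose powders partly survive the customary hour in strong acid, probably because it enters their dense granules slowly. Milling and four hours of swelling release more of the missing glucose.

Proteins precipitated onto beads present a similar difficulty. Mass spectrometry finds fewer of them after a cool overnight digest than after a quick, hot one, perhaps because the enzyme cannot work into unheated clumps. Both solids appear to shield their own interiors.

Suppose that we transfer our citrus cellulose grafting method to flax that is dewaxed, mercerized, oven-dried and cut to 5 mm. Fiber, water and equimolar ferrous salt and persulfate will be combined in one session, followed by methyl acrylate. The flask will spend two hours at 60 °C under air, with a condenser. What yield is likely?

Once more, a solution has to act throughout a tightly packed solid. Flax takes the place of the granules and clumps, with pores that probably narrowed in the oven. Suspect a low yield, easily mistaken for oxygen inhibition or scavenging by iron.

Neither acid nor extra heat is the remedy to borrow. Dried citrus cellulose needs reswelling in water, which takes it from barely grafting to over 80%, even in air with equimolar iron. Find out whether flax does too.

1. Stir replicate 0.5 g portions in 100 mL of water each for 24 hours at room temperature.
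2. Graft them in that water, alongside unsoaked portions.
3. Extract with acetone for 72 hours, dry, and compare gains.
4. Prolong the soak until grafting plateaus before considering nitrogen.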